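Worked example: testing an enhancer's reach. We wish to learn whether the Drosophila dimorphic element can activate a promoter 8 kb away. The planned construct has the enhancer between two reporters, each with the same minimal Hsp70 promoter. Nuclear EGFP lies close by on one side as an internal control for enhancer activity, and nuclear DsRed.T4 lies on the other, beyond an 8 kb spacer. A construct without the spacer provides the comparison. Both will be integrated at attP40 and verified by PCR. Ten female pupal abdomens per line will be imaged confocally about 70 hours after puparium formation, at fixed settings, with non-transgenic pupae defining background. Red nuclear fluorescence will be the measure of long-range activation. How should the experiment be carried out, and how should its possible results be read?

I wonder first whether the nearby green promoter could monopolise the enhancer. To erase a real red signal, it would have to capture nearly all productive contacts. Enhancers can commonly activate two promoters, and these identical promoters offer no sequence preference. The spacerless construct also tests sharing directly. Competition might be somewhat stronger at 8 kb, but I would expect it to dim red rather than abolish it.

Could red simply mature too slowly? DsRed.T4 is a fast-maturing variant, and the spacerless line will show whether it is detectable at 70 hours.

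I would therefore proceed as planned, matching age and transgene dosage and scanning the channels sequentially, with settings that leave the spacerless line unsaturated. I would measure background-subtracted nuclear fluorescence in the posterior female segments, chiefly A5 and A6, and compare red between constructs.

Red in the green pattern means the enhancer reaches 8 kb, and reduced red means it does so less effectively. Normal green without red, alongside a red-positive spacerless line, means no detectable activation across this spacer in this construct. Deleting the green promoter would be a follow-up for extending that claim to a lone promoter. Missing green, or missing red without the spacer, makes a negative uninterpretable.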